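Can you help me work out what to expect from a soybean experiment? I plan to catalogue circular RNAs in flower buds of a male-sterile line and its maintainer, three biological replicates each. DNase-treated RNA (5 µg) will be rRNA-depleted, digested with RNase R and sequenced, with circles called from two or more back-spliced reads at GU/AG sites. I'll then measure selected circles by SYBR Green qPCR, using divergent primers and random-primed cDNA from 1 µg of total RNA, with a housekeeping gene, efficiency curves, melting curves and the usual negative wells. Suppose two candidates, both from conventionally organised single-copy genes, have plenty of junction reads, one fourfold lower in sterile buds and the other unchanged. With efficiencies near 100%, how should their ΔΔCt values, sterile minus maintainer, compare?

It helps to follow one circle from bud to well. Once the bud is frozen and lysed, its production stops, and the closed molecule should come through ordinary extraction well. In your qPCR aliquot it never meets RNase R, so it is copied by random primers alongside its linear relatives.

Could those relatives pass for it? On linear cDNA, your primers point away from each other and cannot amplify exponentially. They would need a template with repeated or reordered exons, from duplication, trans-splicing or template switching. Conventional single-copy genes remove the first route, and the others are usually too rare to rival a well-supported circle. To shrink a fourfold difference to twofold, a constant background would have to equal half the maintainer's circle signal, which is unlikely here. Sequencing each amplicon will confirm the junction.

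During reverse transcription, the enzyme may also travel around the circle repeatedly, copying its junction several times. That can inflate absolute abundance, but the same circle gets the same treatment in both lines, so the factor cancels. Its enrichment by RNase R in the libraries should largely cancel for the same reason.

With a stable housekeeping gene, expect a ΔΔCt of about +2 for the reduced candidate, corresponding to 0.25 times the maintainer level, and about 0 for the unchanged one. The first should therefore sit roughly two cycles above the second, allowing for ordinary scatter between sequencing and qPCR.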